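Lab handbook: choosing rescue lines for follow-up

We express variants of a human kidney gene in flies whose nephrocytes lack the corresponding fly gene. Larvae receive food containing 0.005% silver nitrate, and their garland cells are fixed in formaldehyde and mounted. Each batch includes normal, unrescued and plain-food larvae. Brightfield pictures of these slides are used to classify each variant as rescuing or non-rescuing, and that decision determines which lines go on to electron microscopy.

Develop the granules with UV before classifying any variant. Untreated inclusions can be yellowish and easily missed, so a functional variant could be wrongly rejected.

1. Warm up the mercury lamp. Photograph a spare normal sample at 0, 5, 10, 20 and 40 cumulative seconds through the DAPI cube. Adopt the time at which darkening stops, since lamps differ. About 10 seconds is a starting point, not a proven optimum.
2. Locate clusters in brightfield, because searching by fluorescence doses them unevenly.
3. Give every cluster the chosen exposure, even if it looks empty. This turns inclusions permanently brown. Keep the objective, attenuation and field diaphragm constant, and avoid overlaps, because unequal light could imitate rescue.
4. Photograph in brightfield with settings fixed on a developed normal control. Merge several focal planes, since granules lie at different depths.
5. Confirm that exposed plain-food cells lack brown granules, so that the colour can be attributed to silver.
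6. Classify variants against the developed normal and unrescued controls. Do not calculate percentage rescue from darkness, which has not been shown to be proportional to silver content.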